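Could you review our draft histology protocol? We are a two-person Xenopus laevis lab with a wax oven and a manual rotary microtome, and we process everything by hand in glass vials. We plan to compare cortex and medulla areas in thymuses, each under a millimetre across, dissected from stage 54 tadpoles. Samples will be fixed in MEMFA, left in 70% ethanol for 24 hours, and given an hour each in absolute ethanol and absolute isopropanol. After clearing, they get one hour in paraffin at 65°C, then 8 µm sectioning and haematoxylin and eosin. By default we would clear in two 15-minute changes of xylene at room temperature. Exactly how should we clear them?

Clearing must replace the alcohol with a wax-miscible solvent without making the tissue brittle or distorting the areas to be measured. The first consideration is therefore penetration. In a thymus under a millimetre across, the centre lies less than 0.5 mm from the surface. Taking a diffusion coefficient in tissue of roughly 5 × 10⁻⁶ cm² per second, the radius squared divided by that coefficient is about eight minutes, and a sphere equilibrates faster than this figure suggests. Two 15-minute changes are ample.

Residual water could prevent clearing, particularly after a direct step from 70% to absolute ethanol. However, an hour in ethanol followed by an hour in isopropanol, each in a volume vastly greater than the tissue's, leaves very little. The isopropanol also mixes freely with xylene.

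The opposite risk is hardening and shrinkage. Lymphoid tissue can become brittle after prolonged xylene and hot wax, but 30 minutes of clearing and one hour of infiltration are short exposures, and thymus lacks the yolk that makes early Xenopus embryos crumble. Some shrinkage is inevitable in paraffin, but identically processed specimens remain comparable. Passing directly from isopropanol into wax is possible, although it would make the single wax bath responsible for removing a less readily miscible solvent, with no evident benefit to the sections.

The remaining issues concern handling. Glass vials tolerate xylene, and the little carried over with such a small specimen is greatly diluted in a few millilitres of wax. Cleared tissue becomes translucent, but exchanging the liquid while leaving the specimen in its vial keeps losses low.

None of these risks justifies altering the default. Clear the thymuses in two 15-minute changes of xylene at room temperature, using a few millilitres per vial in a fume hood, and then transfer them to paraffin as planned.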